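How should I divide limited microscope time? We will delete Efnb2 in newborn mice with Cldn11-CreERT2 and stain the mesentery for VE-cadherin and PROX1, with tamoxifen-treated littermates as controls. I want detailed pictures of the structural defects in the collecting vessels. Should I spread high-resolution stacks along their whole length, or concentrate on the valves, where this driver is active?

Choosing fields by Cre activity raises the question of whether damage travels to connected, untargeted cells. It can: widespread collector disruption in juvenile ears disorganizes buttons in spared capillaries within two weeks, probably because their drainage suffers. For such spread to mislead you, though, the lesion must actually disturb the region you would skip.

Your driver confines deletion to valves, and the region you would skip is the neonatal mesenteric collector wall. With this gene, driver, age and tissue, the valves become deformed while wall junctions stay normal on both sides. The visible defect in these vessels lies where Cre acts.

Take your second option. Find valve sites by their clusters of PROX1-bright nuclei, take stacks through the leaflets, and compare them with matching littermate valves.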